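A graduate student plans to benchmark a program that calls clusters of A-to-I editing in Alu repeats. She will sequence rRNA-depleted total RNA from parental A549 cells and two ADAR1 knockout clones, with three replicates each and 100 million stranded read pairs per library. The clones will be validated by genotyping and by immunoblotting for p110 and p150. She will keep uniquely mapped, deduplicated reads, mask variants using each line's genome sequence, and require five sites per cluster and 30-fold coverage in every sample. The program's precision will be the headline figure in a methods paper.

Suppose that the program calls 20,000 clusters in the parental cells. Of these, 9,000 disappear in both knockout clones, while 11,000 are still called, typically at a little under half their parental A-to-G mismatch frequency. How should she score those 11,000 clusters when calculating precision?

A knockout identifies false positives only if it removes every source of true signal. If we assume that here, the 11,000 surviving clusters are errors and precision is 9,000 out of 20,000, or 45 percent. But human cells have a second active editing enzyme, ADAR2, which can also act on the double-stranded RNA formed by inverted Alus. ADAR1 usually does most Alu editing, yet deleting it does not guarantee RNA free of inosine, though results differ between labs on how much Alu editing ADAR2 can sustain.

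Consider what else could leave a cluster standing. Genomic variants are largely excluded because each line's own genome is used for masking. Random sequencing errors should rarely produce five sites together in deduplicated reads at this depth. Leftover ADAR1 is unlikely to supply so much signal in two clones that pass genotyping and blots for both isoforms. Misalignment between similar Alus remains possible, since a uniquely mapped read can still be wrongly placed.

Now look at the fall in mismatch frequency. A pure alignment artifact has no obvious reason to halve when ADAR1 is lost, although expression changes could shift individual cases. A cluster edited by both enzymes would be expected to fall and could still pass the calling threshold. The drop therefore suggests that many survivors are real. It does not validate them all, because a typical value can hide an unchanged subset, and this is a lot of residual editing to attribute to ADAR2 without testing it.

We can be fairly sure, then, that 45 percent would understate precision, but we cannot yet say by how much. Dropping the survivors from the denominator would not help, since that gives 100 percent by construction.

She should score the 11,000 as unresolved for now and treat 45 percent as an approximate lower bound. Because precision is her headline, she should settle them by deleting ADAR2 in the ADAR1 knockout clones and sequencing with the same coverage requirement. Clusters whose mismatches fall to background then join the 9,000 as true positives, those that persist unchanged count as false positives, and any still ambiguous set the width of a reported range, with all 20,000 kept in the denominator.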